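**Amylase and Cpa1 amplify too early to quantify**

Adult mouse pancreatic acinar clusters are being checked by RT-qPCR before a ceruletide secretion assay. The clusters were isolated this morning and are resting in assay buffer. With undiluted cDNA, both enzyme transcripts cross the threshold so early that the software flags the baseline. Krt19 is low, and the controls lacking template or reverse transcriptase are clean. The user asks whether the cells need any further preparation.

Dilute the cDNA and continue with the secretion assay as planned. Digestive enzyme transcripts are extremely abundant in acini, and their signal can begin rising within the default baseline window. Run a tenfold dilution series, choose a dilution in the linear range, and end the baseline before amplification begins.

Extra preparation is needed when acinar cells have been expanded into duct-like organoids. Those cultures receive dexamethasone and picropodophyllin during days 0–4 only, followed by four days without them, because continued exposure blunts the late rise in Amylase and Cpa1 even while Krt19 falls. These clusters, however, came out of the animal this morning. They have not lost their acinar identity, so they need no drug pulse or withdrawal period, and their strong enzyme signal can be taken at face value.

Check viability, divide the clusters evenly, and stimulate them today with ceruletide alongside a vehicle control. Report the amylase released as a percentage of the total in supernatant and cells. If unstimulated release is high, look for damage from digestion or pipetting.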